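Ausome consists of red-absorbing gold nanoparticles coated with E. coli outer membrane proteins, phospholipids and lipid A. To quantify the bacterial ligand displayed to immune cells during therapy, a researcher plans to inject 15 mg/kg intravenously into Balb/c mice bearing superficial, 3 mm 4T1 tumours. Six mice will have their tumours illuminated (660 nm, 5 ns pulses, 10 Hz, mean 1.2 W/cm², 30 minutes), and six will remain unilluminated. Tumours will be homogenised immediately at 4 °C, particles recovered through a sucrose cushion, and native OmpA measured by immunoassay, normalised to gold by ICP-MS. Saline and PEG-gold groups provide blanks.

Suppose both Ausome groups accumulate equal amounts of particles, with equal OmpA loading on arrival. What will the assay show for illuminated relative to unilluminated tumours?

The light arrives in nanosecond pulses. A mean of 1.2 W/cm² at 10 Hz is 120 mJ/cm² per pulse, or about 24 MW/cm² at peak. At that intensity, red-absorbing gold can briefly heat by hundreds of degrees or more, as a rough estimate, even while the bulk tissue warms only modestly. The coat sits directly on that surface. Although OmpA is a stable barrel, such heating and the accompanying vapour bubbles can unfold it or strip it away. A superficial 3 mm tumour attenuates red light only severalfold, and it receives 18,000 pulses, so much of the particle population is exposed.

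Unfolded OmpA will escape an assay for the native protein, and released OmpA will stay above the sucrose cushion. The gold will still largely pellet and be counted by ICP-MS.

Illuminated tumours should therefore show substantially less native OmpA per unit gold, despite equal delivery, although the exact loss needs measuring. Continuous illumination at the same mean power would separate pulse damage from bulk warming and better preserve the coat.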